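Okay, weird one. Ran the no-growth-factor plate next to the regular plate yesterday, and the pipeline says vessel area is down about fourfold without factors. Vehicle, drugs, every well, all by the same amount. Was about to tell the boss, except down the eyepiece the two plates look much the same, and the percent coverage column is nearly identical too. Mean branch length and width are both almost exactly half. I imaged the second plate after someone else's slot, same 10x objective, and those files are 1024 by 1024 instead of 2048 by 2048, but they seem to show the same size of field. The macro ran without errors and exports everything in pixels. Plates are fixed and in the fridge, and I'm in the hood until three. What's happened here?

The camera was almost certainly left on 2 by 2 binning by the previous user. The same field with half as many pixels each way makes every pixel twice as wide, so lengths and widths halve and areas drop fourfold. Percent coverage is a ratio, so it stays put. Hold off telling the boss about a drop, because the plates look about the same so far.

When you're out at three, open one file from each plate and compare binning and microns per pixel in the metadata. If that's missing, measure the same physical feature or a stage micrometer at both settings. For a quick correction, multiply the second plate's lengths and widths by two and its areas by four, leaving coverage alone.

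For numbers you'll present, I'd reimage the second plate at 2048 by 2048 with the first plate's settings, since binning also changes brightness and can merge or lose thin branches. Fixed plates will keep in PBS in the dark, and letting them reach room temperature first avoids condensation. If the microscope is booked, downsample copies of the first plate's images to 1024 and rerun both, checking thresholds and any size filters set in pixels.

Then have the macro export in microns and flag unexpected image dimensions, so the next settings change gets caught.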